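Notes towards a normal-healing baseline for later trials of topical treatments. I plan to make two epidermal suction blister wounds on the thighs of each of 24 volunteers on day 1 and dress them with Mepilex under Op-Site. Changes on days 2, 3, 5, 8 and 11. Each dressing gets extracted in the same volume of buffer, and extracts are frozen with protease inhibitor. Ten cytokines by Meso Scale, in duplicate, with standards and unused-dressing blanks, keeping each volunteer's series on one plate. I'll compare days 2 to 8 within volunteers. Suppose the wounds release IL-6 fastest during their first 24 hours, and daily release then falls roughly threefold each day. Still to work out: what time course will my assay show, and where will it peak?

My assay responds to the IL-6 recovered from a dressing. With a fixed extraction volume, that approximates the amount collected during its time on the wound. If the wounds released none, I would expect readings near the unused-dressing blanks, since plasma and intact skin in healthy volunteers should contribute little.

Could differing amounts of wound fluid move the peak? Early dressings will be wetter, which would matter if I wanted the concentration in exudate. But my supposition concerns the amount released, and more fluid carrying out more IL-6 is part of that amount. Absorbed fluid does add to the extraction volume, but it would have to triple the first extract's total volume relative to the second to erase the peak. That is implausible for small blister wounds extracted in enough buffer to soak the foam.

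The unequal wear times also need checking, because later dressings collect for longer. If I call the first 24 hours' release 100, the day 2 dressing collects 100 and the day 3 dressing about 33. The day 5 dressing collects two days' worth, 11 plus 3.7, or about 15. The day 8 dressing collects three days' worth, totalling about 1.8. Longer collection props up the later values, but comes nowhere near offsetting a threefold daily fall.

Some IL-6 will also degrade or stay in the foam. A constant fractional loss leaves the shape alone, while greater loss during longer wear would only steepen the decline.

So I expect the peak in the first sample, on day 2, followed by a steady fall to roughly 33%, 15% and 2% of that value on days 3, 5 and 8. Day 11 should be below 0.1% and may be indistinguishable from blank. I can divide by days worn to report average daily release, though I cannot locate the peak within the first 24 hours.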